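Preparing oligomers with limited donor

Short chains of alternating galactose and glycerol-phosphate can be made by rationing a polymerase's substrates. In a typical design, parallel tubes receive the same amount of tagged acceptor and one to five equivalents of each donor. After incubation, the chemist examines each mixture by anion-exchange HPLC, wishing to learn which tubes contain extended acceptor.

These products are best assessed by electrophoresis. Galactose advances elution and glycerol-phosphate delays it, so even five added repeats may leave retention nearly unchanged despite the extra charge. Add an equal volume of 2 M sucrose, separate on 25% polyacrylamide, image any fluorescence, and stain with Alcian blue and silver. Extension appears as an acceptor-dependent ladder or smear distinct from acceptor and single-transfer controls. Reserve chromatography for single additions or longer chains. Because the evidence covers one polymer family and column type, test both separations with known short products.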